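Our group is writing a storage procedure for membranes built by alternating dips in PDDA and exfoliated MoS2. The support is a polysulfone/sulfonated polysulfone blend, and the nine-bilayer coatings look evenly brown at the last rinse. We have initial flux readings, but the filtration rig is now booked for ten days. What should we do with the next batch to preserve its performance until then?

Most people would put the membranes straight into water to protect against MoS2 restacking and pore collapse. Unfortunately, a coating that has stayed wet since assembly can partly float away, because charge attraction alone may be too weak to anchor it.

Write the procedure in this order: finish rinsing, dry for 10 minutes at 60 °C, and then submerge. Specify a timer, since a fully dehydrated support loses permeability.

With free PDDA, this treatment may cost around two fifths of the permeability. You can roughly halve that penalty by switching to PDDA-functionalized reduced graphene oxide matched in size to the MoS2. To see where your loss originates, determine volume/(area × time × pressure) for bare and coated pieces with and without heating. A larger drop in coated pieces suggests restacking.

Support for this treatment is visual and narrow, so soak treated and untreated offcuts and watch for brown flakes. Adopt the lightest drying that prevents shedding. Record steady-state polyethylene glycol rejection before and after the ten days, because a damaged membrane can still give excellent flux.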